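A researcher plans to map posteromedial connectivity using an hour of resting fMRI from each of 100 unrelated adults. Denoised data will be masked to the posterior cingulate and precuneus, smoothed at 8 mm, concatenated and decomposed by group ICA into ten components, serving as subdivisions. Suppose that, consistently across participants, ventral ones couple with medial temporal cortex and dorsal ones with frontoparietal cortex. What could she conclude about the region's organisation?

Group ICA within a mask finds spatial patterns of voxels whose signals fluctuate together. Relating each component's time course to the rest of the brain then shows which networks that part of the region works with. An hour of data from each of 100 unrelated people is ample for stable estimates of these broad patterns.

The algorithm returns ten components because ten were requested, so it is natural to ask whether the subdivisions are simply a product of that choice. This would undermine the finding if the components were arbitrary pieces of a uniform region, or fragments of noise. However, pieces of a uniform region would have much the same connections, and noise fragments would not couple with distinct, anatomically coherent systems in person after person. Here the connections differ consistently with position, and the medial temporal and frontoparietal partners lie outside the mask, so they played no part in defining the components.

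Requesting six or fifteen components would merge or split some of the parcels and shift their borders. It would be very unlikely to erase a contrast that spans several components and separates ventral from dorsal cortex. The ten parcels are thus a useful description at one chosen resolution, and the broad result does not depend on ten being the true number.

She can conclude that the posteromedial cortex is functionally heterogeneous, with a dorsal–ventral organisation of resting connectivity that is consistent across adults. Its ventral portions are preferentially coupled to the medial temporal system associated with memory, while its dorsal portions are preferentially coupled to frontoparietal systems associated with attention and cognitive control.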